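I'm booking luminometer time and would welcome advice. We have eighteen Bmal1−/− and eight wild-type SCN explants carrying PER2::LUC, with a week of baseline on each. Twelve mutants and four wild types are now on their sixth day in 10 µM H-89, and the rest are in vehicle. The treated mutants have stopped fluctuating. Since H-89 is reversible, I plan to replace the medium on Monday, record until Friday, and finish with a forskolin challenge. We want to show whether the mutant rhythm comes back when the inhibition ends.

Make Friday a second washout, and book at least another week of recording after it. Following days in H-89, most Bmal1−/− explants stay arrhythmic after one medium change and restart only after the next. Wild types recover immediately, so your present schedule could make a recoverable mutant network look permanently silenced. The drug's reversibility does not protect you from this.

1. Measure each explant's baseline peak-to-peak intervals now, as your reference for recovery.
2. Set aside four treated mutants to receive fresh H-89 at both transfers. They will show whether handling alone restarts rhythms.
3. On Monday, lift all other inserts, including wild-type and vehicle controls, into new dishes with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Seal them and record at 36 °C.
4. Record for three to seven days. Friday is suitable if it allows several of the longest baseline cycles. Keep every flat explant.
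5. Repeat the transfer for all groups and record for at least seven more days. Do not substitute extra rinses on Monday, since that shortcut is untested.
6. Subtract drift and look for repeated peaks with intervals comparable to baseline. A single peak after a transfer does not count. Mutant intervals average roughly 18 hours and vary by many hours, so a 24-hour criterion would reject real recovery.
7. Report the fraction recovering after each washout. Only then apply forskolin or conclude that suppression persists.

Nobody knows whether leftover drug holds the network down or whether it needs another stimulus from fresh medium. The evidence is qualitative and covers only this dose of H-89, and the timings are suggestions. Scoring the two recording windows separately will show whether the pattern holds in your hands.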